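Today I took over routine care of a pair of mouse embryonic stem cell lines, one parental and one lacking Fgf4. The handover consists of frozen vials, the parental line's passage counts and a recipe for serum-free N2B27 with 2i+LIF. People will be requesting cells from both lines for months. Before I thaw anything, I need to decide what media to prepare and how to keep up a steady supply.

One bottle for both seems logical, because 2i already suppresses MEK, through which FGF4 signals. Yet prolonged serum-free culture can leave the knockout dividing much more slowly, which would wreck the supply.

So I need a second bottle, containing 2i+LIF with 10% fetal bovine serum, for growing the knockout on fibronectin from the thaw onward. Serum brings its own signals, so anyone requesting cells must allow at least one serum-free day before their experiment.

The evidence is informal and the onset uncertain. I will count both lines at every split to catch any late decline.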